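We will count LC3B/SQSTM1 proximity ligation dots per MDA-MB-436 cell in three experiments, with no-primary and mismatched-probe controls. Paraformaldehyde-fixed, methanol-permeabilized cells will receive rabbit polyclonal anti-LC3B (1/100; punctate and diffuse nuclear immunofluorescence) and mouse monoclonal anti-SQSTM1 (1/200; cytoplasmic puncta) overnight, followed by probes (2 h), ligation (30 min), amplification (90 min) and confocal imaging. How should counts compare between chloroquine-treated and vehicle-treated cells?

SQSTM1 binds LC3B on autophagic membranes, and both are normally degraded when autophagosomes deliver their contents to lysosomes. Chloroquine blocks this clearance, so structures carrying both proteins accumulate and offer more sites for ligation.

The no-primary and mismatched-probe controls measure background from the detection reagents, but do not test whether the primaries bind other proteins. Could such binding inflate the counts enough to mislead us? A dot requires a rabbit and a mouse antibody within roughly 40 nm of each other, so stray binding by either alone usually yields nothing. The diffuse nuclear LC3B staining is consistent with the known nuclear pool of this protein, and the SQSTM1 antibody gives little partner signal there. Both antibodies otherwise show the expected puncta. Occasional false pairs would occur in both groups, tending to shrink the fold change, and there is little reason for them to rise with chloroquine independently of the two targets. Off-target binding is therefore unlikely to alter the comparison.

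We will count dots with identical imaging and threshold settings, average the counts per cell within each experiment, and compare treatments using the three experiments as replicates. Both negative controls should be nearly blank.

Chloroquine-treated cells should show clearly more dots per cell than vehicle-treated cells, mainly in the cytoplasm. We will read this as accumulation of closely associated LC3B and SQSTM1 when autophagic degradation is blocked.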